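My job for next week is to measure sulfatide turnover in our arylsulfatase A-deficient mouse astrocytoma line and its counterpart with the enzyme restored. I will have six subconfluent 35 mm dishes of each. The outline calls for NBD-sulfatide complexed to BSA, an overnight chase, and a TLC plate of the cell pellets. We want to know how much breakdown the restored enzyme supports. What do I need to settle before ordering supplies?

The carrier comes first. With BSA, the deficient line picks up only a quarter to a third of the label it gets with FuGENE HD. I can't just borrow Lipofectamine 2000, which also delivers less. I have a hunch about positive complexes sticking to the cells, though I'd put the same money on the reagent simply dispersing the lipid, with no role for charge.

Per dish, I need 5 nmol lipid dissolved in 1.5 µL methanol and mixed with 1.5 µL FuGENE HD. That goes into the medium for 6 hours at 37 °C, followed by a wash and 18 hours in fresh medium.

The outline would have me pour that medium away. In human fibroblasts it gives far more product signal than the cells do, and I suspect ours behave similarly, so I'll look at both fractions. I can recover the medium lipids on C18 and run them beside the pellet extracts and a galactosylceramide standard.

I'll order FuGENE HD and C18 columns, and compare the lines by the galactosylceramide they make.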